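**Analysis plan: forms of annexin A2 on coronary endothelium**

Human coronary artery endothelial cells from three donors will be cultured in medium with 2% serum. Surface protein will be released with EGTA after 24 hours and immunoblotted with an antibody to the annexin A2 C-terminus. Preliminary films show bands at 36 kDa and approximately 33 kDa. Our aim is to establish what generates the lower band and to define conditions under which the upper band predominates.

Each culture will receive vehicle, fresh 30 µM chymostatin, 0.66 µM α2-antiplasmin, or both inhibitors throughout. Testing plasmin alone would mislead, because a chymotrypsin-like activity, likely from serum, may dominate, and their products almost comigrate. Persistence of the band under one inhibitor will therefore not exclude that inhibitor's target. We will record fragment position, sharpness and intensity, and infer that both activities contribute if only the combination leaves nearly all signal at 36 kDa. Prior evidence is limited to one cell line, so each donor will be assessed separately.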